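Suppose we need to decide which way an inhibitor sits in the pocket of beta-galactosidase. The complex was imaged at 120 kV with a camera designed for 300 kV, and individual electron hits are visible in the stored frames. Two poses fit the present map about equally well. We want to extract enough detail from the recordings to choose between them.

Start with one electron. It deposits charge near its entry point and sometimes, probably by backscattering, leaves a faint extended tail.

If that tail holds a fraction f of the charge at mean displacement d, the centroid shifts by fd. Compact events therefore have reliable centroids. For extended events, the brightest pixel is better, since it appears to remain near the entrance.

Any single point, however, has equal Fourier power at every frequency. A misplaced point contributes full noise but little signal at the fine scales that distinguish poses. Distributing the count across its footprint attenuates those frequencies while preserving coarse contrast.

One electron must total one count, so equal shares across N pixels are 1/N. Thus, threshold gain-corrected frames, group connected pixels, retain sub-pixel centroids for N < 5, and otherwise deposit 1/N per pixel. Redo motion correction and refinement before fitting the inhibitor, because alignment benefits too.

Five is an empirical boundary from one detector model. Locate yours by reconstructing each size with equal counts and identical particles and alignments, and finding where half-map correlation deteriorates sharply.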